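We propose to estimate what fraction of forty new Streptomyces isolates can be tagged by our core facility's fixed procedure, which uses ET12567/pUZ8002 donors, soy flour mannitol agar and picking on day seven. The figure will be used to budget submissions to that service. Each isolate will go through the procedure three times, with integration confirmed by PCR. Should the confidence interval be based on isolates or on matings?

Review. One recipe is being applied to many unfamiliar strains, which ordinarily makes negatives hard to interpret, because failure may reflect the conditions chosen. A Streptomyces that yields nothing on this agar can conjugate on casein starch agar, so such a survey could undercount the isolates capable of accepting DNA.

Your question, however, is how many succeed in the facility's procedure. An isolate that needs another agar or donor will fail there too, and is correctly scored as negative. Counting successes from other conditions would inflate the budget estimate.

Run the survey as written. Treat the forty isolates as the independent units, since repeats on one isolate are related. Average their individual success proportions, and obtain the interval by resampling whole isolates.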